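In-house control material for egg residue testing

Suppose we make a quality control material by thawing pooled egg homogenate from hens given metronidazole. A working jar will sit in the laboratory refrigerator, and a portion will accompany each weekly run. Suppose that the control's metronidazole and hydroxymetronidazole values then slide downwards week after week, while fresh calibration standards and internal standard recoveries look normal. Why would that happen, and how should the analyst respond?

The jar is losing both compounds. Previously frozen egg homogenate from dosed hens typically loses more than half its metronidazole and about three quarters of its hydroxymetronidazole in a month at 4 °C. Almost nothing survives three months. The reason is unsettled: the egg's own chemistry might break the residues down, or spoilage microbes picked up in mixing might do so.

1. Retire the jar as a control. Its assigned values no longer apply, and average losses are too unreliable to supply new ones.

2. Divide a new pool into single-use portions, freeze them promptly at −20 °C, and assign values to that pool. Freezing preserves the residues whichever explanation is right.

3. Use the portions within a month, while both compounds are stable. By three months, even frozen material is down by roughly 15% for the drug and 20% for the metabolite.

4. Extract each portion on the day it is thawed. A short wait in the cold is reasonable. Internal standards track only what happens after their addition, so good recoveries say nothing about storage.

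5. Review any test homogenates refrigerated for weeks alongside the jar. Freeze the remainder, state the storage history, and report positives as minimum values and negatives as inconclusive, because a few micrograms per kilogram can become undetectable in a month.

6. Check any refrigerated wait beyond the same day before allowing it. Separately prepare several unspiked homogenates with low but clearly quantifiable residues, using normal handling, and assay both compounds in triplicate. Hold aliquots at 4 °C and −20 °C for the longest intended wait, then reassay against fresh standards. This reveals whether loss occurs, without showing why.

7. Accept the wait only if everything matches its starting value within assay variation. If frozen aliquots also drop, examine the assay and shorten storage. If any refrigerated batch drops, freeze all material on arrival.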